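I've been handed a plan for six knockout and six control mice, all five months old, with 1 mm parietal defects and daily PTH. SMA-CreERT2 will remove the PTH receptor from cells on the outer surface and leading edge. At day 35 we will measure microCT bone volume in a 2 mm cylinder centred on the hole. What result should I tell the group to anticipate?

The measurement covers more than the manipulation does. Whenever responders are pooled with nonresponders, a large, restricted change comes out looking slight and diffuse. I recall this from cortical neurons given light stimulation and touch together. For reasons unknown, some fall below the sum of their separate responses while others don't, and the overall mean describes neither group.

My responders would be the outer and edge bone, and the cylinder adds everything underneath, plus a ring of old skull. I should warn the group that the knockouts may look nearly normal, especially with six mice each, even if the targeted cells depend heavily on the receptor.

The deciding fact is that the dural surface makes about 60% of the new bone and mostly escapes this driver. Narrowing the cylinder to the hole would only discard surface growth that I need. I'll propose central sagittal sections instead, with new bone outlined separately at the outer surface, leading edge and dural surface, and averaged per mouse. After confirming the reporter pattern under our tamoxifen schedule, we'll test outer and edge areas as primary, keeping dural bone as an internal comparison.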